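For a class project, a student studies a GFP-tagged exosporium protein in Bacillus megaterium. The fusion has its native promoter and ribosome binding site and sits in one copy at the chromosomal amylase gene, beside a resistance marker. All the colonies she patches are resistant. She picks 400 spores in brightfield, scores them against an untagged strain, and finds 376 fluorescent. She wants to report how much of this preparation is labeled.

Question 1. When should a well-retained marker and bright images leave you worried about many unlabeled spores?

The concern arises when the fusion is expressed from a replicating plasmid. Such strains can yield a substantial dark subset despite retention above 99%, for reasons that remain unsettled. When proportions matter, the remedy is to integrate a single copy and count.

Question 2. Does this student need a different strain?

She does not. Her fusion is already in the chromosome in single copy, so plasmid-associated darkness cannot be involved. Her result fits the fairly dim but consistent labeling expected of such strains, and her denominator includes the dark spores. She can take the count at face value.

Question 3. What should she report?

The labeled fraction is p = 376/400 = 0.94. Its standard error is sqrt(0.94 × 0.06/400), or about 0.012. She should report 94% labeling with a standard error of 1.2 percentage points for this preparation, and repeat with independent preparations as usual before describing the strain in general.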